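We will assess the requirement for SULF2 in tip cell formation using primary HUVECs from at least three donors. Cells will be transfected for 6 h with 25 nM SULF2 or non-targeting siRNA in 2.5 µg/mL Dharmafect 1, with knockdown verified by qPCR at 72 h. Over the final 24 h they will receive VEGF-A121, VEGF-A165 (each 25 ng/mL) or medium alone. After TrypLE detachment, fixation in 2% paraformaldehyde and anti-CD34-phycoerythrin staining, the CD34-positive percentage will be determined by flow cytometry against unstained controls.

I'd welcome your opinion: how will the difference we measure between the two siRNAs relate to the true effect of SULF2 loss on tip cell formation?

Let's write our readout as CD34-positive cells over all cells, with CD34 serving as the usual culture marker for the tip phenotype.

Could division or death move that fraction without anyone changing identity? Suppose, roughly, that we start at 10% positive. To reach 5% through death alone, we would have to lose over half the tip cells while sparing the rest. To reach 18% through division alone, the non-tip cells would have to miss a whole doubling relative to controls. SULF2 tunes growth factor binding to heparan sulfate, so small growth changes are plausible, but effects this large and selective are unlikely from a partial knockdown. Both arms also share the transfection stress. Counting cells at harvest will help us judge any shift of only a few points.

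Then we ask how complete the loss is. VEGF goes in at 48 hours, by which time the message should be well down. Some enzyme will remain, though, and heparan sulfate that has already been modified must turn over. Our qPCR will therefore probably overstate the functional loss, which would shrink the difference without reversing it.

We should expect the measured difference to follow the direction of the true effect, while probably being somewhat smaller than that of complete SULF2 loss. We can compare the siRNAs within each donor and treatment, using medium alone to separate baseline changes from VEGF responses. A clear difference supports a role in forming CD34-positive tip cells, whereas a null result would not exclude one.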